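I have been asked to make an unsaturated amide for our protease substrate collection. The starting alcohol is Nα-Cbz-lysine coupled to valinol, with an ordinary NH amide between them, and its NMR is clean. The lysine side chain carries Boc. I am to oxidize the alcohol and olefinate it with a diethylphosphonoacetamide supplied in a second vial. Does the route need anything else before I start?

These pieces remind me of the 12-membered lactams that close reluctantly when the phosphonate is tethered to lysine. There I would install dimethoxybenzyl on the ε-nitrogen before phosphonoacetylation, keeping it off the amide beside the aldehyde, where it can block closure. But my phosphonate is a separate molecule, and my product is an open chain. Nothing has to fold, so a folding aid would only add steps. I will oxidize the alcohol as supplied, use the aldehyde promptly and run the ordinary olefination.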